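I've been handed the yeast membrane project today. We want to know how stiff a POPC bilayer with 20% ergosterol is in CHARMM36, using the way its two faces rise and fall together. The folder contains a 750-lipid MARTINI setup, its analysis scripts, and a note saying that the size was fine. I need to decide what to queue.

That note only vouches for MARTINI. For DPPC, the wavevector qd where leaflets decouple is a quarter lower in CHARMM36, nearly doubling the lipids required. Sterol could raise qd, so my mixture needs its own estimate.

I'll start with 1,800 lipids and a long run, then fit the leaflet cross-spectrum C to L²q⁴C/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴], with box width L, freeing qd and both moduli. If fewer than four distinct magnitudes fall below 0.9qd, I'll widen the box, because running longer won't create them.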